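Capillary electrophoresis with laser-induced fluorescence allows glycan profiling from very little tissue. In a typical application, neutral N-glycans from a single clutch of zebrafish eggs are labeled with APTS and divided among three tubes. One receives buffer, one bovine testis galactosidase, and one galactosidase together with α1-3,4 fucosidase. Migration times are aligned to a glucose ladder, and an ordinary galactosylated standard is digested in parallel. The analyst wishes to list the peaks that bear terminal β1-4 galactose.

An electropherogram reports only what the enzymes manage to remove, so its fine resolution offers no protection against a resistant substrate. Zebrafish egg glycans may terminate in Galβ1-4Gal, formed by an additional galactose on Lewis x. The bovine enzyme fails on this cap, and the cap keeps fucosidase from acting beneath it. A fully capped species consequently migrates identically in all three tubes, however well the standard digests.

Reserve some glycan before labeling, and obtain compositions by LC-MS, using the mass appropriate to whichever label is chosen. Suspect any species with more hexoses than three core mannoses plus one galactose per antenna, and seek a Hex2HexNAc1dHex1 fragment by MS/MS. Neither finding proves linkage. For that, test a β1-4-specific galactosidase on an authentic Galβ1-4Gal glycan. If it cuts, apply it to the sample, followed by fucosidase and a second galactosidase treatment, with a run after each step. Otherwise, use authentic standards or methylation analysis and NMR.

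List unexplained stationary peaks as "resistant, unresolved," keeping "absent" for those in which composition, structure or validated digestion excludes the residue.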